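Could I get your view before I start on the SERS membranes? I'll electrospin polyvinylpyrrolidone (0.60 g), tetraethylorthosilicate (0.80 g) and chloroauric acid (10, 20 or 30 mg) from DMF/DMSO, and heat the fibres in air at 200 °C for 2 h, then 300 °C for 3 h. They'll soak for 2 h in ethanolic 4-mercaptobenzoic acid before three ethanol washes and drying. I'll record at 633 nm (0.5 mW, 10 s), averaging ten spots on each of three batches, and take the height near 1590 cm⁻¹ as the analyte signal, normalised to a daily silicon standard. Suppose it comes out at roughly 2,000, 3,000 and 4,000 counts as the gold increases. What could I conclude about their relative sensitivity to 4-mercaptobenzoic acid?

Let's ask what gives height at 1590 cm⁻¹. The ring stretch of 4-mercaptobenzoic acid does, but so does the G band of disordered carbon. We start with 0.60 g of polyvinylpyrrolidone against roughly 0.23 g of eventual silica, and 300 °C in air tends to char this polymer without burning it away. Ethanol will not remove that char.

Could it rival our signal? Quite plausibly, because it is abundant, scatters strongly and surrounds the gold, while the analyte reaches only exposed gold. More gold can enhance the carbon signal too. So with no analyte at all, we could still see a rising series like 2,000, 3,000 and 4,000 counts. Silicon normalisation only corrects instrument drift.

We therefore could not yet rank sensitivity, much less claim a twofold gain. We need membranes at each gold loading taken through ethanol alone, looking for broad bands near 1350 and 1590 cm⁻¹. We should then quantify the sharp analyte band near 1080 cm⁻¹ above those blanks, across a concentration series. If char dominates, we can try calcining at roughly 500 °C, allowing for gold coarsening.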